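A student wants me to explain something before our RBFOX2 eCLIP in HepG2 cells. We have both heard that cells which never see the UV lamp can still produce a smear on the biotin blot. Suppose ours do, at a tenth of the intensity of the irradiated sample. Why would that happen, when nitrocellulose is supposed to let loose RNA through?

Some nitrocellulose does give that much signal from uncrosslinked HepG2 immunoprecipitates, and even a product low in contaminating RNA can show more than another. I can't give her a proven cause. The sheet may hold RNA that isn't covalently attached to protein, or the label may travel with protein. Which membrane property matters is also unsettled.

Our decision needs no mechanism, since input-normalized enrichments generally agree across membranes. We'll run equal cell numbers with and without UV on our own stock, compare the excision region, and proceed if the smear is that faint.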